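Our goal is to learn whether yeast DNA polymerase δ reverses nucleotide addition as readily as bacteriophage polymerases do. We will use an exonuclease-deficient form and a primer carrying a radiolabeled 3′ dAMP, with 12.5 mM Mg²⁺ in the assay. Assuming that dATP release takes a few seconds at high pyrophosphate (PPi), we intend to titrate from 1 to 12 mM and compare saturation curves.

Concentrations above about 5 mM risk Mg-PPi precipitation, yet omitting them could hide the plateau. Exonuclease-deficient T7 polymerase E514Cou with thioredoxin at 4 °C follows one hyperbola to 12 mM when magnesium is added last. Whether the yeast enzyme does is unsettled, so that mixing order is our starting point, subject to a check.

After verifying that PPi needs metal to bind, we will incubate it with enzyme–DNA in magnesium-free buffer. Mg²⁺ (12.5 mM final) and unlabeled dATP (20 µM) will be delivered together at time zero. Samples stopped with 0.3 M EDTA will be resolved by thin-layer chromatography and fitted to single exponentials.

The check is a pair of 12 mM PPi reactions at 12.5 and 19 mM Mg²⁺ and equal ionic strength. Blanks lacking enzyme will show when each turns cloudy at the assay temperature, and later points will be excluded. If clouding outpaces the reaction, we will keep below the solubility limit. Unequal rates will require a new titration with free Mg²⁺ held constant. Equal rates will let us compare apparent constants from the uncorrected data.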